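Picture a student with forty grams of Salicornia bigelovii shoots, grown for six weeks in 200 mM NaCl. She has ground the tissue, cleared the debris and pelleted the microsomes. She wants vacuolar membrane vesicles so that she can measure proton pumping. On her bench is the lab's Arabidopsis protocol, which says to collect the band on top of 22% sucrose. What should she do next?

She should find her tonoplast first, because it isn't always the lightest membrane. In these shoots it bands around 1.11–1.13 g/mL, or 26–31% sucrose by weight, so most would sink through her layer. That estimate rests on limited evidence, so she measures it herself. She spins a continuous 20–45% gradient at 100,000 × g for about 14 hours at 4°C. She takes twelve fractions, reads their sucrose by refractometry, and blots for V-ATPase, plasma membrane H⁺-ATPase and thylakoid PsbA. Next time, she pours steps just lighter and just denser than the V-ATPase peak and collects between them.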